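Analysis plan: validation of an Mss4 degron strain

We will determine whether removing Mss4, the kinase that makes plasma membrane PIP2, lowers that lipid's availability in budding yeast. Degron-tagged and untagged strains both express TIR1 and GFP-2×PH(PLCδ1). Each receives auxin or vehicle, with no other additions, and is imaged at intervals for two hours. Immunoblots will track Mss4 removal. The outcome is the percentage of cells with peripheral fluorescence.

Direct scoring of reporter localization is appropriate. The probe can give false negatives when a compound must compete with it for a normal pool of PIP2, and such experiments call for partial enzymatic depletion beforehand. Here, treatment removes the enzyme that supplies the lipid, and turnover then reduces the pool. No competing binder is being tested, so the strains will be used as they are.

An observer blind to condition will classify over 100 cells per group and time point in each of three independent experiments, using fixed acquisition settings. Dead cells will be excluded by criteria set in advance.

Within each experiment, we will subtract percent labeling with auxin from percent labeling with vehicle. The primary comparison is that difference in tagged versus untagged cells at two hours, reported with a confidence interval and with experiments as the replicates.

Loss of labeling confined to the auxin-treated degron strain, together with loss of Mss4 on the blot, will be interpreted as reduced plasma membrane PIP2 availability.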